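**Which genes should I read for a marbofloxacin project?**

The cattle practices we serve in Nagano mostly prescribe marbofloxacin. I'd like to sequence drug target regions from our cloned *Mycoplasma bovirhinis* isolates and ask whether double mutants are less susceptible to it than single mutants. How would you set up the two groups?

Most people would start with gyrA and parC, but in Japanese *M. bovirhinis* that puts about half of the double mutants in the single-mutant group. Their Ser80 change sits only in a divergent homolog, parC′. This genotype goes with high enrofloxacin MICs, while the link is unsettled for marbofloxacin.

Sequence gyrA, parC and parC′ from separate, specific PCRs. Among isolates with a GyrA Ser83 change, call those with a Ser80 change in either homolog double mutants, and compare their measured marbofloxacin MICs with those of the rest.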